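A microbiologist would naturally assume that an infected kidney stone gives a positive culture however it is crushed. Yet brief hand grinding can leave the plates blank, probably because the few living organisms stay locked in coarse fragments. Beating the stone to a slurry improves detection.

Likewise, a reagent aimed at the inner face of a membrane transporter can seem only partly effective, because little of it enters the cell until detergent opens the way. In the second case, and probably the first, an obstruction makes something present seem scarce.

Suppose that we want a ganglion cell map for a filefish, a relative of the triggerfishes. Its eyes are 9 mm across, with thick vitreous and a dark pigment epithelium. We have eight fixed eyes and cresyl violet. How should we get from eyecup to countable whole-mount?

Here the cells correspond to the hidden microbes, the dye to the excluded reagent, and the vitreous to the stone or membrane. Covered cells may stain too faintly to count. In triggerfish, the gel can cling hardest along the central meridian, probably making a continuous streak look patchy and its peak two to three times too low despite normal peripheral counts. In filefish, this is a suspicion to test.

Grinding would destroy the map, so the obstruction must be lifted off. Remove the vitreous without scraping the cells, and reinspect the meridian. Free the retina, bleach the remaining pigment overnight in buffered 3% hydrogen peroxide, rinse, mount ganglion side up, dry overnight in formalin vapour, and stain. Count only if the meridian stains as strongly as the periphery, and otherwise prepare another eye.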